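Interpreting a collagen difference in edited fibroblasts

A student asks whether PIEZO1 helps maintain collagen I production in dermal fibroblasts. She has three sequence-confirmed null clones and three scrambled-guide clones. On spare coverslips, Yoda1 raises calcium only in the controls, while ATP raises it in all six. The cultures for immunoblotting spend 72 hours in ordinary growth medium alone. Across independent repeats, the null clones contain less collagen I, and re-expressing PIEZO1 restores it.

Data like these arise from two separate procedures: a brief agonist challenge verifies the edit, and a longer culture reveals the phenotype.

Extra care is needed when the agonist also produces the phenotype. Over days, Yoda1 may act through routes that a calcium recording cannot reveal. Its slow effects are frequently abolished by PIEZO1 deletion, but findings are not uniform. Anyone using prolonged treatment should therefore test each endpoint in their own knockout, and examine validated null clones before describing a residual as off-target.

In this example, the blotted cultures never received Yoda1. The compound touched only the spare coverslips, so none of its actions can explain the collagen difference, and the ordinary genetic comparison applies.

The student should normalise collagen to total protein, average the repeats for each clone and compare genotypes with the clone as the unit of replication, reporting the difference and its confidence interval. Agreement among clones and restoration by re-expression argue against a clonal or editing artefact. She can conclude that PIEZO1 helps maintain collagen I under these culture conditions.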